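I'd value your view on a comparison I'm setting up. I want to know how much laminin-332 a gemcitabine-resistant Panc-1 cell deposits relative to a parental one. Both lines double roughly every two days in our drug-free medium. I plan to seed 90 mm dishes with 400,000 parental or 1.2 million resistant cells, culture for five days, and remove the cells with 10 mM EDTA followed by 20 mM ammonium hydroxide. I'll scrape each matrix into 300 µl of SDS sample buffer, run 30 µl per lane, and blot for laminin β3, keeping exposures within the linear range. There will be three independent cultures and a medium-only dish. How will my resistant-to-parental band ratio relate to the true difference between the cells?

Let's trace what ends up in each lane. We load a tenth of each dish's matrix, so the band measures deposition per dish, which depends on both deposition per cell and how many cells were there over the five days.

We start with three times as many resistant cells, and both lines double at the same rate, so the parental cells never catch up. After 2.5 doublings, we have roughly 2.3 million parental and 6.8 million resistant cells. Linear exposures faithfully preserve that imbalance, and the medium-only dish doesn't correct it.

Could crowding cancel it? The resistant dish may approach confluence late on, slowing growth or altering deposition, but it holds a threefold lead for most of the culture. That might trim the bias, but is very unlikely to erase it.

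We should therefore expect your band ratio to be roughly three times the true per-cell ratio, so identical cells would look like a threefold increase with resistance. Dividing by three gives an approximate correction. The better fix is to seed both lines at 400,000, count the cells released by EDTA or in parallel dishes, and normalise to those counts, which also removes the density difference.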